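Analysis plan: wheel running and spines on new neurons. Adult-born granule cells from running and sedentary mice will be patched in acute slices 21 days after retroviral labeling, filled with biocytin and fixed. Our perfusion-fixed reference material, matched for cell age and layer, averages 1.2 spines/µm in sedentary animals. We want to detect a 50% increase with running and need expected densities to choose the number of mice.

We will multiply the reference by 0.56, because young granule cells can show far fewer spines after slicing and filling, however bright the dye. Spine gains in sliced CA1 concern different, unpatched neurons.

We therefore expect about 0.67 spines/µm in sedentary mice and 1.0 in runners. The ratio should roughly hold, but power calculations will use a difference of about 0.34 instead of 0.60. Groups will be compared only within filled material. Because the multiplier rests on thin evidence, we will replace it with a pilot's filled-to-perfused ratio.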